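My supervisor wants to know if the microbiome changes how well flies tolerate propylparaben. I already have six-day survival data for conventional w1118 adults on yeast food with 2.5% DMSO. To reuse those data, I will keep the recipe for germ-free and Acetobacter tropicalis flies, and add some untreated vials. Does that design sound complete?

Change the recipe and rerun the conventional flies. Without microbes, adults may die from 2.5% DMSO itself, exaggerating propylparaben's toxicity. Your untreated vials could at best help explain why the curve was unusable.

Start at 0.25% throughout, with stocks fully dissolved at 400 times each dose. No safe threshold is established, so check six-day germ-free survival at that level first. In the main run, pair vehicle and untreated vials within all three conditions, because A. tropicalis does not guarantee tolerance. Interpret doses against their own vehicle only when each pair agrees. Otherwise, repeat with less solvent.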